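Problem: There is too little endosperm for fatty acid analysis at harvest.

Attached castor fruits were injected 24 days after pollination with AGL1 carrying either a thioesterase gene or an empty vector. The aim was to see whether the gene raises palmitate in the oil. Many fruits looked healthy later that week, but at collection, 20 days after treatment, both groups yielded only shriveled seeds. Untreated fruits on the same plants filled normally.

The likely cause is that the seeds were injected too young. Treating early puts the gene in place before oil accumulates, but castor seeds injected at 20–30 days almost never last another 20, possibly because the endosperm is still dividing. Losses build gradually, so a first-week inspection is misleading. Failure of the empty-vector group points to the procedure and away from the thioesterase.

To correct this, repeat the experiment as follows. The first two steps matter most.

1. Move injection to about 40 days after pollination, counted from dated flower tags. Oil synthesis is then at its height. Slice open spare fruits to confirm distinct, oily endosperm that has not started drying. Delaying to day 50 saves more seeds but leaves the gene little to act on.
2. Plan on losing half to three-fifths of the fruits anyway. Use fruits to inject = fruits needed ÷ (survival fraction × fraction of survivors expressing). For 16 usable fruits, assuming 0.4 and 0.8, inject 50 per construct.
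3. Culture AGL1 to an optical density of 0.2. Spin it down and take it up in the same volume of MS medium with 30 g/L sucrose and 100 µM acetosyringone.
4. Push a 0.33 mm needle through the fruit wall into the endosperm. Open a second hole in the seed so that pressure can escape, then deliver about 300 µL.
5. Count aborted fruits regularly and collect the remainder after 20 days.
6. Check expression, then compare palmitate against empty-vector seeds treated at the same age. Oil stored beforehand will soften the difference. Compare losses as well, since unequal survival can skew the result.

The recommended age rests on limited evidence and can shift with cultivar and temperature. The injection settings are workable but not proven best, and gentler handling is not known to save younger seeds. If trouble persists, inject batches at 35, 40 and 45 days, wait the full period, and adopt the earliest age that supplies enough expressing seeds.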